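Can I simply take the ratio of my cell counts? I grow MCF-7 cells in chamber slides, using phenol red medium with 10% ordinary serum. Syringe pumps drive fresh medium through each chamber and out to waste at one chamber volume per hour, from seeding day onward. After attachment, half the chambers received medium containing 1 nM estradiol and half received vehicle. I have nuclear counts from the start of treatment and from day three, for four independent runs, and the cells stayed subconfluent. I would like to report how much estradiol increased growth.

Your outflow goes to waste at one chamber volume per hour, so the cells never sit in old medium. That means you can use the ordinary ratio.

The case that needs more care is a static well left unchanged for days. There, breast cancer cells release factors that accumulate, promote growth and blunt the response to estradiol. A flat result is then easily mistaken for saturation by serum estrogen, and the remedy is sparse seeding with complete daily replacement of medium and treatment. Your pumps already deliver about 24 chamber volumes a day without recirculation, so manual changes would add nothing useful.

Go ahead as follows.

1. Check that both groups had the same solvent concentration and flow rate. Inspect the images for bubbles or detached patches, and apply the same exclusion rules to both groups.
2. Convert each count to nuclei per unit area, averaging the fields within a chamber. Fields from one chamber are not independent replicates.
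3. Divide each chamber's day-three density by its starting density to obtain its fold growth.
4. Within each run, divide the mean fold growth with estradiol by the mean fold growth with vehicle. A ratio of 1 means no effect. Direct counts need no absorbance blank.
5. Take the natural logarithm of each of the four ratios and calculate their mean and standard deviation. The 95% confidence interval is the mean ± 3.18 × SD/2. Exponentiate the mean and both limits.
6. Plot all four ratios, and report the estimate and interval along with the seeding density, serum content and flow rate.

Describe the result as the effect of added estradiol in ordinary serum under perfusion. If the interval sits tightly around 1, report little or no stimulation under those conditions. A claim about growth without estrogen would require a separate experiment in stripped serum.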